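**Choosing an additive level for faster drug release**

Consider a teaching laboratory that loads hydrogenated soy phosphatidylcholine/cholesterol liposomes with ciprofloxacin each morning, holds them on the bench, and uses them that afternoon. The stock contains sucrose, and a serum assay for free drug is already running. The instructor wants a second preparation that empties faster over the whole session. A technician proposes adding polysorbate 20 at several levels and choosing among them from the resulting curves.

Add 0.2–0.4% polysorbate 20 under hypotonic conditions and select the level from the release curves, just as the technician proposes.

Such curves mislead when a preparation is frozen between testing and use. Freezing turns the enclosed ciprofloxacin into crystals, leaving less in solution to drive release. Polysorbate 20 or Brij 30 then mostly raises the starting free fraction, and the drug still enclosed emerges at approximately half the unfrozen rate. Some other surfactants, including polysorbate 80, leave agglomerated lipid after thawing even when sucrose is present.

These liposomes, however, go from loading to use in a single day on the bench. The material tested is in the same state as the material used, so the ordinary procedure is sufficient.

1. Divide one batch into four portions and dilute them equally, making the outside medium hypotonic to the vesicle interior.
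2. Bring three portions to 0.2%, 0.3% and 0.4% polysorbate 20. Leave the fourth without surfactant as the reference.
3. Mix, and let every portion stand for the same interval, such as thirty minutes.
4. Transfer samples into 50% serum at 37°C. Measure free drug at zero, at thirty minutes, and at intervals covering the session.
5. Plot percentage free against time. If starting values differ, express release as 100 × (R30 − R0)/(100 − R0), with R0 and R30 denoting the percentages free at zero and thirty minutes.
6. Adopt the lowest concentration that gives the desired curve.

The suggested range has limited support outside one formulation, so repeat the chosen condition with another morning's batch. Keep the lipid concentration, dilution and standing time constant from day to day. No freezing screen or additional sucrose is needed, and the faster curve can be taken at face value as the behavior the class should see.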